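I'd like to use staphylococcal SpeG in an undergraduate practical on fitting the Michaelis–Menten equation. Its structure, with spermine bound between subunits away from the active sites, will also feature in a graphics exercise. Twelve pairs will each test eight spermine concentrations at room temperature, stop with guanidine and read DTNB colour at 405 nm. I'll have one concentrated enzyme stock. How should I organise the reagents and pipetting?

Your graphics exercise bears on the bench work, since it shows a substrate binding somewhere other than where it reacts. Such binding can help put an enzyme into its working form, so what the protein sits in beforehand may decide the curve you get.

Spermine probably primes SpeG in this way. If students follow the familiar routine of adding buffer-diluted enzyme last, they risk faint colour, an efficiency up to roughly a thousandfold too low, and S-shaped data that the assigned equation can't fit. They would probably blame their pipetting.

Supply the enzyme already in spermine, and label acetyl-CoA as the start solution. Freeze aliquots at 100 µg/mL with 4 mM spermine, and prepare a 40× class stock with 0.4 mM. Have students dilute it twentyfold into twice each final spermine concentration, pre-incubate 50 µL per well, and then add 50 µL of 2 mM acetyl-CoA. They should add 10 µM carryover to every plotted concentration. Rehearse with about 1 nM final enzyme, reducing enzyme or reaction time until only about a tenth of the spermine is used. There is no established pre-incubation time, so find the wait beyond which rates stay constant, and print that in the handout.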